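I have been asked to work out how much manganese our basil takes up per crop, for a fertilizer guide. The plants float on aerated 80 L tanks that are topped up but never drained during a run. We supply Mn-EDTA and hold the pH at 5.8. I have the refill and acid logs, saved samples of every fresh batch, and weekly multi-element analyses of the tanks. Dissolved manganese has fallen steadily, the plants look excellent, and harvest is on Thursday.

Subtracting what remains from what we added is tempting, and for most nutrients it would come within about 10% of uptake. With manganese, anywhere from none to over half of what disappears may be absent from the plants. Chelation and steady pH do not protect me from being wrong twofold. The number has to come from the basil itself, so I must claim whole plants before Thursday.

1. I will analyze the saved fresh solutions and total each element supplied in the first fill, refills and pH adjustments.
2. At harvest, I will measure each tank's remaining volume and concentrations.
3. I will separate young leaves, mature leaves, stems and roots, then dry, weigh and analyze each. Mature leaves can be several times richer in manganese, so tips alone would read low.
4. I will calculate uptake in mg by summing dry mass (kg) × concentration (mg/kg) across tissues. This is the figure for the guide.
5. For several elements, over this and later crops, I will calculate recovery = (uptake + final concentration × final volume) / total input.

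If most elements return 90 to 110% and manganese falls short, I will label its shortfall unaccounted for. I cannot credit it to roots, which may hold very little. Precipitation and microbial oxidation are plausible but unconfirmed, and analyzing an acid rinse of the tank walls might help locate it. If everything deviates together, I will recheck volumes and drying. A single element above 110% sends me back to look for excess in the fresh solution.

I do not know whether our basil will show a gap, and a lettuce budget cannot tell me. Should tissue analysis fall through, I will give depletion only as an upper bound, without any fixed discount.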